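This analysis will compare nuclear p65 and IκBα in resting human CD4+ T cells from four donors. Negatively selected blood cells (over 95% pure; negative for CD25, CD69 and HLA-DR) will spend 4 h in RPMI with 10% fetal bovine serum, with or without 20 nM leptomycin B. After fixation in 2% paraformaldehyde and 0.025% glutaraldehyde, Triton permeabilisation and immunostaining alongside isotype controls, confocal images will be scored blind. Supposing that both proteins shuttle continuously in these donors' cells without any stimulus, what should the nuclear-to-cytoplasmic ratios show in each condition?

If both proteins shuttle, their distribution reflects import competing with export. IκBα carries a strong CRM1-dependent export signal, so export normally wins, and leptomycin B should expose the continuing import.

I first want to know whether the drug could run out. At 20 nM, there are about 10¹³ molecules per millilitre. Assuming roughly a million cells per millilitre and 10⁵ to 10⁶ CRM1 molecules per cell, that is a ten- to hundredfold excess. Binding is covalent and should be largely complete within roughly an hour, so serum binding is unlikely to matter.

Next I compare import with the remaining three hours or so. With a rough import half-time of 30 minutes to two hours, about 65% to nearly all of the mobile pool would be trapped. The half-time would have to approach ten hours or more for the shift to become slight. Degradation is unlikely to erase the IκBα signal: the free protein turns over in minutes, but most is bound to NF-κB and lasts for many hours.

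Then there is the geometry. A resting T cell is roughly 7 µm across with a 5–6 µm nucleus, leaving a rim of 0.5–1 µm against a lateral resolution of about 0.25 µm. Blur will pull the ratios towards one, but equatorial sections with a nuclear counterstain should still distinguish a bright ring from a filled nucleus. Moving half of a protein from an initial 10:90 split to 55:45 changes the true ratio about elevenfold, which leaves ample margin.

I therefore expect low ratios, below one, for both p65 and IκBα in untreated cells, with a small nuclear signal. With leptomycin B, both ratios should rise clearly in all four donors, plausibly severalfold to around one or above, although not necessarily equally. That rise would reflect trapped shuttling proteins and would not itself imply NF-κB activation.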